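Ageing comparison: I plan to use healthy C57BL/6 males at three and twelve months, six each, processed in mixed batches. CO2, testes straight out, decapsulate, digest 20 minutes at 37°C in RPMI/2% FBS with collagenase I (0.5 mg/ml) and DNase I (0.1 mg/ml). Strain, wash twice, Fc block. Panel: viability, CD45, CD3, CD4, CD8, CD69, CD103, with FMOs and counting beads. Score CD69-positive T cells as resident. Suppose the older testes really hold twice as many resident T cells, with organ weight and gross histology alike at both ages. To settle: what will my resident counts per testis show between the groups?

Let's follow the T cells from the animal to the bead count. We start with an unperfused testis, so some blood comes along. As a rough estimate, a microlitre of trapped blood carries one or two thousand T cells, but in healthy mice only a few percent are CD69-positive. That adds tens of cells to a resident population plausibly in the thousands, and decapsulation removes the large surface vessels. To pull a twofold difference down to 1.5-fold, contaminants would have to equal the young resident count. Blood could distort total T cells, but is unlikely to do that to our gate.

Next we discard the capsule, digest, strain and wash. We lose cells attached to the tunica or retained with the tubules, but most testicular T cells lie in the interstitium, which collagenase readily releases. Some residents may also die when NAD and ATP from damaged tissue activate P2X7, and beads added at the end cannot correct for earlier losses. These effects lower the yield, but erasing the difference would require recovery from older testes to be half that from young ones. With similar weight and histology at only twelve months, and mixed batches, we have little reason to expect that.

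Finally, could cells change their label on the way? New surface CD69 generally takes an hour or more of stimulation to accumulate, so twenty minutes at 37°C should create few false residents. This mild digest is also unlikely to strip enough marker to move many cells out of the gate, particularly at one age alone.

We should therefore see roughly twice as many CD69-positive T cells per testis at twelve months, with scatter between mice. Both absolute counts will fall below the true tissue content, so we report them as cells recovered per testis, but the ratio should hold.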